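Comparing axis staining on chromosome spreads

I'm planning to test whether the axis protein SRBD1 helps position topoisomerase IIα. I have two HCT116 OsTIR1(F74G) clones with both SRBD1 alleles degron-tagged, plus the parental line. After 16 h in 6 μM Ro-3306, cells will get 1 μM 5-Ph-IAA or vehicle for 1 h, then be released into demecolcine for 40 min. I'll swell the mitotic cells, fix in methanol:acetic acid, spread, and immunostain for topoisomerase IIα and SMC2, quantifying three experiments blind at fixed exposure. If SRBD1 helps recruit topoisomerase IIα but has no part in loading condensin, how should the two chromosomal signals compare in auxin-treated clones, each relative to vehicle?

Let's start with the timing. We remove SRBD1 in late G2, then collect chromosomes that have condensed without it. Forty minutes after release is too short for much resynthesis, and vehicle-treated cells share the arrest and demecolcine exposure, so we have a fair comparison of axis assembly.

Could the degron also destroy neighbouring topoisomerase IIα? Partners in tight complexes are sometimes lost with a tagged protein, but TIR1 recognises the tag, and merely sharing a chromosome axis is rarely enough. Topoisomerase IIα is abundant and exchanges rapidly on chromatin, so we would need to destroy a sizeable part of the cellular pool in under two hours to mimic failed recruitment. That is unlikely, and a whole-cell immunoblot would readily reveal it.

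We should also consider methanol:acetic acid, which extracts some chromosomal proteins and can damage epitopes. Topoisomerase IIα and SMC2 are comparatively well retained on the axis and can be stained after this fixation with suitable antibodies. Uniform losses would affect both treatments, and clear axes in the vehicle samples would confirm that the staining works.

So we expect chromosomal topoisomerase IIα to fall relative to vehicle in both auxin-treated clones, while SMC2 stays about the same. The reduction will probably be partial, since topoisomerase IIα can bind chromatin by other routes. Parental cells should show no change in either signal. Normalising integrated intensity to DNA will keep any change in compaction from looking like altered loading.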